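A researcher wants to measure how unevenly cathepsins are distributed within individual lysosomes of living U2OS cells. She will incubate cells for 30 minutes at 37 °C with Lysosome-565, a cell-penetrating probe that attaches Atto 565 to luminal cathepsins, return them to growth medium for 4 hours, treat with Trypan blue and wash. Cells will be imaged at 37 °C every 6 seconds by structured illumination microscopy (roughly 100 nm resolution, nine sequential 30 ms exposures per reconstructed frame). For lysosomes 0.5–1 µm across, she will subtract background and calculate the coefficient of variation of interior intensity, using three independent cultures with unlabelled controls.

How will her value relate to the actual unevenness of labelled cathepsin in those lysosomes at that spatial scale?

It helps to picture what she would measure if the cathepsin were perfectly uniform. Each SIM frame is calculated from nine exposures on the assumption that the object stays fixed while the illumination changes. Any other intensity change during those 270 ms or more can be reconstructed as fine structure.

Lysosomes at 37 °C move at very roughly 0.1 to 1 µm per second, with pauses and faster runs. That is about 30 to 270 nm per acquisition, and a shift of even half the resolution can generate stripes or mottling. Reconstruction also amplifies photon noise into texture at about the scale she wants to measure. A uniform lysosome would therefore look patchy, and unlabelled controls cannot show this because they lack a bright, moving object.

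Geometry adds further variation. A uniformly filled sphere of this size looks brighter in the middle, and with only five to ten resolution elements across it, edge blur affects much of the interior.

Diffusion works in the other direction. Even at a rough 1 µm² per second, free cathepsin travels about 350 nm in one exposure, so fleeting unevenness is averaged away. Axial blur also weakens real patches. Only fairly stable features, such as bound enzyme or spaces occupied by internal vesicles, would survive, and their contrast could easily be matched by the artefacts.

Her coefficient of variation will most likely overstate the persistent unevenness, and will be clearly above zero even if there is none. It is not a strict upper bound, because real contrast is also blurred. She should compare live with rapidly fixed cells at matched photon counts, check whether the value rises with displacement in the raw frames, and process simulated uniform spheres with matched size, noise and motion. A freely soluble luminal marker would be a useful further reference. Only variation above these baselines should be attributed to cathepsin organisation.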